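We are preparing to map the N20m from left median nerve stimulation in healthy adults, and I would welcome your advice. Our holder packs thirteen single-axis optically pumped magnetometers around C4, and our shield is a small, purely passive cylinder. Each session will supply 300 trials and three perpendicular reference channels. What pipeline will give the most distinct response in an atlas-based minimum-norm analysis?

The choice to concentrate on is first-order homogeneous field correction (HFC), which fits a uniform field across the sensors and subtracts it. Your sensor peak will drop to around half, which makes it tempting to stop at reference regression. However, minimum-norm amplitudes fall only slightly, and skipping HFC sacrifices roughly two-thirds of the best source signal-to-noise ratio (SNR). Sensor SNR generally benefits too, though you shouldn't count on as much.

Start with mains notches, a 3–150 Hz passband, bad-channel removal and reference regression. Then apply HFC, epoch, average and reconstruct. Rerun with only HFC switched off.

For SNR, divide the absolute difference between the mean of a 3 ms peak window and the baseline mean (−0.2 to −0.1 s) by the baseline standard deviation. Tabulate everyone's best sensor and atlas region under both pipelines. Without HFC, expect the best site to shift backwards across the group, although it reflects noise too and doesn't measure localisation accuracy.

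Use HFC if SNR is generally higher and peaks centrally. Publish both analyses for mixed results, and otherwise drop it.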